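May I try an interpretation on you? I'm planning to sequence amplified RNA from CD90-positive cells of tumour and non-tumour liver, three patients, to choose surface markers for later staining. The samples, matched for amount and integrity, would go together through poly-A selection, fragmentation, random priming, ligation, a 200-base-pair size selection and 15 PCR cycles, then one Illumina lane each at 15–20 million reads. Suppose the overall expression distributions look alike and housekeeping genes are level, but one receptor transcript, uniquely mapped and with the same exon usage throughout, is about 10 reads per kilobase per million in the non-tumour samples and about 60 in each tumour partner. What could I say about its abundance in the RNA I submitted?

You could say that the transcript is about six times as abundant, as a share of the submitted RNA, in each tumour sample as in its partner.

Could the library steps have manufactured that? Priming, ligation, size selection and PCR all favour some sequences over others, but you're comparing the same sequence in matched samples prepared together, so those efficiencies largely cancel in the ratio. Unique mapping and unchanged exon usage mean that reads are being counted on the same basis. The similar distributions and level housekeeping genes also argue against a few dominant transcripts skewing the normalisation.

As for depth, a 2-kilobase transcript at 15 million mapped reads would give roughly 300 reads against 1,800. Counting noise on the smaller number is about 6%, and ordinary library and lane variation is also far too small to produce a sixfold difference three times over.

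I'd report roughly sixfold higher relative abundance in all three tumour samples and put the receptor on your staining list.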